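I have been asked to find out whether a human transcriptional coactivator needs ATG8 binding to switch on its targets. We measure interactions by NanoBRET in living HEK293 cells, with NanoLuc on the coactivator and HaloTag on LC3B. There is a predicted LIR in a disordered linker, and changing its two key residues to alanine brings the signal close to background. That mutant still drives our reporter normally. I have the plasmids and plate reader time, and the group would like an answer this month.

A binding signal speaks only for the ATG8 paralog in that well, and human cells have six. A double-alanine mutant can lose LC3B yet hold enough of the others to work normally, perhaps through contacts beside the core. I therefore cannot interpret our reporter yet.

1. I will build a deletion of the core and its C-terminal flank to run beside the alanine mutant. Counting the aromatic residue as 0, I will start with −1 through +8, adjusting by conservation and a model of the bound peptide to spare folded domains and localization signals.

2. The decisive step is to measure wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. HaloTag alone will give the background, and a p62 donor will show that each acceptor works.

3. I will pair wild type with LC3B F52A/L53A. A weaker signal would support binding at the LIR docking site.

4. I will express each background-corrected signal relative to wild type at matched donor and acceptor levels. Since a deletion could alter BRET just by moving the tags, I will confirm losses by pull-down, extracting the nuclei thoroughly.

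5. I will call a mutant binding-deficient only if it repeatedly loses most of its binding to every paralog that wild type binds, with normal abundance, localization and turnover. Persistent binding means revisiting the boundaries or seeking another site.

6. Both mutants will go into reporter and rescue assays, to see whether activity follows binding.

7. I will check that the deletion still reaches its target promoters, then deplete several paralogs individually. Losing a relevant one should hurt wild type more than the deletion.

Support for this deletion comes from one protein, and the flank explanation is unproven, so my own panel must decide. If the alanine mutant passes throughout, I will prefer that smaller change.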